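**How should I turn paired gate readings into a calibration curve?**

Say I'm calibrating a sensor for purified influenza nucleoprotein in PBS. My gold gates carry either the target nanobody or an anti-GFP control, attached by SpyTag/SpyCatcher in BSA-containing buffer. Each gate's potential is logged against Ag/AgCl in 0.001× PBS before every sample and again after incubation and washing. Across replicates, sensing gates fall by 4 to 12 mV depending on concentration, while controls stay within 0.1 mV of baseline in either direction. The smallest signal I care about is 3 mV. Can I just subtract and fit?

**Best answer**

The useful detail is that you have the control's own potential, against Ag/AgCl, on both sides of every protein sample. It moves by at most 0.1 mV, a thirtieth of the smallest signal you care about. So yes, subtract and fit.

Subtraction goes wrong with this kind of gate when nontarget protein raises the anti-GFP control's potential, which can happen despite BSA and even though the protein seems to rinse off. If the sensing gate doesn't share that rise, the difference overstates binding. People deal with that by conditioning their gates overnight in lysozyme. Someone holding only buffer blanks or already-subtracted traces couldn't tell whether they were affected. Your readings cover the actual samples, and the control stays put, so your preparation can stay as it is.

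Work through the data like this:

1. For each gate, subtract its initial baseline from its washed reading at each concentration. Call this change ΔE.
2. For each pair, calculate the net response as ΔE(sensing) − ΔE(control). Binding will give a negative number. You can reverse the sign for plotting if you say so on the axis.
3. Average the net responses across replicate pairs at each concentration, and calculate their standard deviation.
4. Plot the means against concentration and fit a curve that suits their shape, such as a saturation curve if the response levels off.
5. Put the detection threshold three standard deviations of the control responses beyond their mean, in the direction of binding. With the original signs, that is the control mean minus three standard deviations.
6. Convert unknowns to concentrations using the fitted curve over the range your standards cover.

The falls of 4 to 12 mV come from your sensing gates, so go ahead and build the calibration from the data you have.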